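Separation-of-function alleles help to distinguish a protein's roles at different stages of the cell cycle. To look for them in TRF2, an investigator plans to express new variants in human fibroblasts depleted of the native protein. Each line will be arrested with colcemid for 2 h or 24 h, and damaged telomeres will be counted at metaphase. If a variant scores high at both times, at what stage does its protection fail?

These samples cannot settle that. Early foci are conventionally attributed to the preceding interphase, but Ser62 mutants in TRF2-depleted fibroblasts break the convention: their telomeres are protected in interphase and nevertheless show metaphase damage at 2 h. Whether variants at other residues do likewise is not established.

Give every new allele an untreated sample, and score telomeric γH2AX in its interphase nuclei against wild-type rescue and an unrescued positive control. Present both metaphase counts, because their difference conceals early damage. Reserve the description "interphase defective" for variants with excess foci in nuclei.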